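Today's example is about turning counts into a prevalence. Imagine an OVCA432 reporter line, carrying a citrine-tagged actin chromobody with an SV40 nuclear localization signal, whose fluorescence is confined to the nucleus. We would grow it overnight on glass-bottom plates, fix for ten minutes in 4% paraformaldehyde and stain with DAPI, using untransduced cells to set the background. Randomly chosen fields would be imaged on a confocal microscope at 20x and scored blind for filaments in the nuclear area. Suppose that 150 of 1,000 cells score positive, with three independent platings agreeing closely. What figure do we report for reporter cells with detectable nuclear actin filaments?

I start with what makes a visible filament: citrine concentrated along a structure that the chromobody binds. Without filaments, I would expect diffuse nuclear fluorescence with darker nucleoli, which should not score as distinct threads.

Could I be seeing cytoplasmic fibres above or below the nucleus? At 20x, the optical section may be thick enough to include them, and with a whole-cell stain such as phalloidin that would worry me. Here, though, they would need to carry enough citrine to stand out against the nucleus, and the fluorescence is confined to the nucleus. Unlabelled fibres give no signal, so I don't expect them to contribute appreciably.

I also wonder whether the chromobody stabilises some of the filaments it reveals. It can, particularly at high expression, and untransduced cells would not test that. This would matter if I extrapolated to the parental line, but the requested figure concerns detectable filaments in the reporter cells themselves.

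I would therefore report 15%, or 150 of 1,000 reporter cells, with detectable nuclear actin filaments under these fixation and imaging conditions, together with the spread across the three platings.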